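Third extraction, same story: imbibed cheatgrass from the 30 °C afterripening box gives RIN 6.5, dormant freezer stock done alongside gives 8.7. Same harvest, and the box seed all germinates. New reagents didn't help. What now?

My best bet is that the difference is in the seed before you extract it, so a fourth try is unlikely to help. A few months of warm, dry storage can lower RIN by about two units even in fully germinable seed, and your 8.7 control largely clears the reagents and technique. Storage damage and RNA turnover before germination probably both contribute.

To check in cheatgrass, extract dry seed from both stocks alongside imbibed seed, with three replicates each, and compare the traces as well as the scores. That should separate three possibilities:

1. If the dry box seed already scores low, with a weaker 25S peak and a raised baseline, the RNA has aged in storage. No extraction method will repair it, and don't count on longer imbibition. For the next batch, keep humidity around 30 to 40%, test germination every two weeks, and freeze the seed in sealed packets as soon as dormancy is lost. Afterripening at 20 °C is a gentler but slower option.

2. If the dry seed is fine and only imbibed box seed is degraded, suspect nucleases that rise during germination. Sample earlier, around 6 to 8 hours and before any root emergence, or dissect the embryos away from the endosperm, though the gap may persist. Grind in liquid nitrogen and get the powder into lysis buffer before it thaws.

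3. If the baseline is flat but there are extra sharp peaks, plastid or microbial rRNA may be lowering the score of intact RNA. This is most likely after long imbibition. Those preps are generally usable, but if the dishes show microbial growth, dehull and surface sterilize both stocks next time.

If the score stays at 6.5, go ahead with it. For qPCR, use random priming, amplicons of about 70 to 150 bp, and two or three reference genes checked for stability in both stocks. For sequencing, ask the facility to accept RINs near 6 and use plant rRNA depletion on every sample, because poly(A) selection of fragmented RNA creates a 3′ bias that can pass for differential expression. Since RIN tracks dormancy here, adjusting for it statistically can remove real signal. Check instead that both stocks give similar numbers of detected genes and similar coverage along transcripts.

Meanwhile, move most of the dry box seed to the freezer now. It already germinates fully, so more time at 30 °C mostly adds aging.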